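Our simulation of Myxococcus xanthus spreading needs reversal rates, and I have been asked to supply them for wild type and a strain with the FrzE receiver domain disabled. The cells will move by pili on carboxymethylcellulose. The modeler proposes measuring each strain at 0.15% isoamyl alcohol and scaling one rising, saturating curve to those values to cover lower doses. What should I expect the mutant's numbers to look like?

I should expect more reversals than wild type at low doses and almost none at 0.15%. The domain is a brake, but cells without it do not settle on the wild-type plateau. They stop reversing above about half that dose. Scaling from the top value would encode the domain as a required activator and predict long runs exactly where the mutant reverses often.

So each strain needs its own measured curve. I will use zero, about 0.04%, 0.075% and 0.15%, and include a pathway null to establish the floor. I will record speed too, so that failure to move is not entered as failure to reverse.

Stick-slip motion would inflate the rates. To exclude it, I can image FrzS-YFP at 15-second intervals, keep tracks lasting 10 minutes or more, and accept only direction changes with a pole switch. The rate is accepted events divided by total tracked time. Very quick or partial switches could go uncounted.

The simulation should not treat any cause of the collapse as settled. Excess downstream signal may disable the switch, or the domain may be needed for resetting under strong input. Toxicity is not the whole story, because the mutation also sharply cuts reversals when a hyperactive receptor supplies the drive. If my curves cross and we need to probe further, that receptor offers one alcohol-free level of activation. I could also delete frzZ and titrate again, expecting partial recovery at high doses, which would fit excess signaling without proving it.

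If my mutant is unexpectedly low throughout, I will check whether basal signaling in our background is already high and, if so, reduce it and retest. Otherwise, once the crossing is confirmed, I will keep the saturating curve for wild type and hand over the mutant's rates dose by dose, collapse included.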